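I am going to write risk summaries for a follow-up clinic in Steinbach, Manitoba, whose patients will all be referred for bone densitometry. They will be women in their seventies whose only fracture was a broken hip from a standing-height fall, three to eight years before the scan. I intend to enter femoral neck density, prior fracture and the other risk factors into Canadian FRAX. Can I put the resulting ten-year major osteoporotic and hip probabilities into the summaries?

I should first recall which histories make FRAX run low in Manitoba referrals. One is a clinical vertebral fracture more than two years old, for which I would multiply major osteoporotic probability by 1.3. The other is two or more old fractures, for which I would use that same factor and also multiply hip probability by 1.7.

Each of my patients will have exactly one fracture, and it will be at the hip. It feels as though such a serious injury ought to earn an extra factor, but an old hip fracture brings no clear excess over the prediction for either outcome. Ticking the box already raises the estimate. Borrowing the factors meant for other histories would inflate it without justification.

The clinical category is a separate matter. Guidelines often regard anyone with a hip fracture as high risk whatever the score, so that history belongs at the top of each summary.

I'll run the calculator as planned, with neck density and prior fracture entered, and report both probabilities unchanged.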